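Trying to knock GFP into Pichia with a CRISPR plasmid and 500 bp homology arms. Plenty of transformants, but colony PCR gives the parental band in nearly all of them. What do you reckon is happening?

Most likely Cas9, or whichever nuclease you use, is cutting and the cells are repairing by end joining, which usually beats homologous recombination in Pichia. The resulting small indels look parental on a gel. Sequence that band from eight to ten colonies to find out.

If you see indels, the guide works and repair is the problem. The strongest fix is a ku70 deletion strain, where you should expect far fewer colonies but mostly correct ones. To stay in your current strain, extend the arms to about 1 kb, keep their inner ends close to the cut, and cotransform 1 to 2 µg of linear donor with 100 to 200 ng of plasmid. Make sure the insertion destroys the guide site or PAM, or correct integrants will be cut again.

If the sequence is untouched, cutting is poor, and selection is only finding cells with the plasmid. Similar colony counts with and without a guide would support that. Verify the plasmid and your strain's target sequence, then try two new guides.

Your PCR could also be hiding successes, because the shorter parental product wins in mixed colonies. Restreak a few and pair a GFP primer with one outside the homology arm, checking both junctions.

If knock-ins stay rare, put a selectable marker in the donor, flanked by loxP sites if it must come out later.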